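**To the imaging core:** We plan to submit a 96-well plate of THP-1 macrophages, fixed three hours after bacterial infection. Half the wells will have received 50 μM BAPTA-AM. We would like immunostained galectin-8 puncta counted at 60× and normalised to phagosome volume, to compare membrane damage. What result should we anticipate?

**Reply:** Your treated cells have to assemble the signal themselves, and a drug that obstructs assembly lowers the reading regardless of the underlying event. Oxidants similarly make bacterial genes seem less induced than they are, probably by impairing the enzyme used to report them.

Here the puncta are what must be assembled. Anticipate almost none with BAPTA-AM, which will resemble near-complete protection however we normalise.

Galectin-8 recruitment itself appears to need local calcium leakage, so it disappears even when damage is unchanged or worse. Please co-stain galectin-3, which survives chelation but favours larger lesions, and include uninfected wells for each treatment. We will segment it independently, compare the infection-induced increase in positive compartments, and list galectin-8 separately as a response.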